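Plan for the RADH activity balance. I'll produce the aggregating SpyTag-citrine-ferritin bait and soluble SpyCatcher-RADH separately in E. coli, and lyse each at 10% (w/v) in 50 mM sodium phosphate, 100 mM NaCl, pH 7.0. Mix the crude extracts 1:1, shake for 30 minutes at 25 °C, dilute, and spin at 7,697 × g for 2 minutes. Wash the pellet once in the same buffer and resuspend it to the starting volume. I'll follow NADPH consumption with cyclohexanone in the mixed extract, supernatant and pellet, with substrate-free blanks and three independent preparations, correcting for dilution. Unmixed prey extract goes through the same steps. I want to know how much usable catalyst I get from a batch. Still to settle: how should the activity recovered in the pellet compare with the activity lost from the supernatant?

SpyCatcher forms a covalent bond with SpyTag, so RADH that meets an accessible tag on the aggregates will sediment with them, while uncoupled enzyme stays in solution. Spinning only redistributes the enzyme. Once rates are blank-corrected and converted to total units, the mixed extract should therefore equal the supernatant plus the pellet plus whatever leaves in the wash.

The pellet activity should roughly match the activity lost from the supernatant, calculated as mixed extract minus supernatant. Expect it to fall somewhat short, because washing removes trapped liquid and fine particles, and packed aggregates may not redisperse fully. Resuspend thoroughly and sample while the suspension is uniform.

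Some RADH might stick hydrophobically without any Spy coupling. Would that alter the balance? Adsorbed enzyme leaves the supernatant and enters the pellet just as coupled enzyme does, so it counts on both sides. Loosely held enzyme comes off in the wash, and whatever stays and turns over cyclohexanone is catalyst in the batch. The distinction would matter for a claim about the attachment mechanism, but it does not change this yield, and no extra control is needed for it.

The unmixed prey shows whether RADH sediments or loses activity by itself during handling. After allowing for the 1:1 mixing, it also gives the activity available before coupling. Any effect of attachment on turnover will appear as a difference between that value and the mixed extract.

For each preparation, calculate capture as (mixed extract − supernatant) / mixed extract, and recovery as pellet / mixed extract. For illustration, 100 U in the mixture, 30 U in the supernatant and 60 U in the pellet would mean 70% capture and 60% recovery. Report the total units in the washed pellet, as the mean and spread of the three preparations, as the usable catalyst per batch.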